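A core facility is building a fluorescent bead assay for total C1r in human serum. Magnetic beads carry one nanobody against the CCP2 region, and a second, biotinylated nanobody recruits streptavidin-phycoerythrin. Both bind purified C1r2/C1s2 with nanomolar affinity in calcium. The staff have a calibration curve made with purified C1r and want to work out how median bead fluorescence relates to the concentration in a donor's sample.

Most people would dilute serum in ordinary buffer and interpolate. Following the signal back to its source shows what that assumes.

1. Fluorescence requires both nanobodies to reach C1r. For total concentration T, dilution factor D and accessible fraction f, the beads see fT/D.
2. Interpolating and multiplying by D therefore returns fT, which equals T only when f is one.
3. Serum C1r is almost entirely assembled with C1s and C1q into C1, which probably covers the epitopes, so f can approach zero. Tetramer affinity cannot establish f, because it omits C1q.
4. Equilibrium arithmetic suggests that increasing D frees C1r, but even 1:100 can leave it undetectable.
5. Assembly requires calcium, so chelation should raise f.

Accordingly, dilute serum 1:100 and onward in calcium-free PBS containing 5 mM EDTA, 0.5% BSA and 0.05% Tween-20. Treat calibrators identically.

The supporting evidence is thin, so verify this on your beads. EDTA should boost serum without boosting purified C1r, additional EDTA should add nothing, and calculated T should be independent of D.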